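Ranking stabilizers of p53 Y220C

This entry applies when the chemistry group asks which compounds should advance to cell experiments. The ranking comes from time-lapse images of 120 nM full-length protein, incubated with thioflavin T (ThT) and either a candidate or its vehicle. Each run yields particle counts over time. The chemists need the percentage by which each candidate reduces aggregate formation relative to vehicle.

1. Begin with 1 µM ThT. At 10 µM, the dye itself can inhibit p53 assembly, depressing the vehicle counts behind every percentage.

2. Verify this choice, since its evidence is limited. Incubate vehicle reactions with 0, 0.5, 1, 5 and 10 µM ThT, then match their final dye levels so that staining is comparable.

3. Adopt the smallest dose that shows particles live and preserves the no-dye counts, areas and intensities. Extra dye risks distorting the ranking.

4. Only then calculate 100 × (1 − candidate count/vehicle count). Repeat dye-inhibited runs, because no correction is established.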